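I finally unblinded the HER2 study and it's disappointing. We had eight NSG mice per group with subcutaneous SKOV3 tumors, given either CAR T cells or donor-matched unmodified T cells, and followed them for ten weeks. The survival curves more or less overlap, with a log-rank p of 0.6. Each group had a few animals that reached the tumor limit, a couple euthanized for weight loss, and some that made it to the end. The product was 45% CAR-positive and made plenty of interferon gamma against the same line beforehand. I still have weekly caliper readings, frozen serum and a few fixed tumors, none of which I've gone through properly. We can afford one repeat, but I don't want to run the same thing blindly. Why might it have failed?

The survival endpoint may have hidden an effect. Eight mice per group gives little power, and the weight loss in both arms could be xenogeneic graft-versus-host disease (GVHD). Plot each mouse's caliper curve first, marking why it came off study.

1. If the curves separate, the endpoint was probably the problem. Compare log volumes with a mixed model, and make growth through weeks four to six your next primary readout.

2. If they overlap throughout, suspect poor expansion or infiltration. Stain tumors for human CD3 and test early serum for human interferon gamma. If both are low, shorten the culture and consider 5 to 10 million CAR-positive cells at 50 to 100 cubic millimeters.

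3. If tumors stall and regrow, suspect poor persistence or exhaustion, with HER2 loss less likely. Stain for HER2 and PD-1, and consider 4-1BB costimulation.

4. If both arms grew poorly, suspect uneven engraftment or alloreactivity. Randomize only growing tumors and add a vehicle arm.

Before repeating, confirm killing at low effector ratios and on rechallenge, since interferon release doesn't establish either. Size the study from your caliper variance and count blood CAR T cells on days 7, 14 and 28. If the cause remains unclear, include a small intratumoral arm to separate trafficking from potency.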